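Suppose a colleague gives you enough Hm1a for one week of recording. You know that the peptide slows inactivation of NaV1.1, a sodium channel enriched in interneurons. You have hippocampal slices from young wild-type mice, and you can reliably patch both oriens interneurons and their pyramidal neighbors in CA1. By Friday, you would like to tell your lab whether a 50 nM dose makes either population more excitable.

Most of you would inject current for a second and count spikes. You could see identical rates before and after, and wrongly dismiss the peptide. The likely reason is that dendrites amplify synaptic input, and your pipette skips that stage.

So let synapses do the driving. Leave out the blockers, sit near −60 mV using no more than 50 pA, and shock the Schaffer collaterals ten times, once per second. Find the strength that gives four to six spikes. Firing is now a coin toss, which a small boost can tip. Add Hm1a, keep your hand off the dial, and count again. Average the change across cells and compare it with vehicle over the same interval.

In oriens interneurons, expect probability to climb by roughly 0.3. And the pyramidal cells? They should climb too, even with inhibition working, and may need only half the original stimulus. Slowing inactivation can matter for a single spike. Don't read that as a measure of NaV1.1 abundance, though, because other sodium channels or upstream neurons may contribute.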